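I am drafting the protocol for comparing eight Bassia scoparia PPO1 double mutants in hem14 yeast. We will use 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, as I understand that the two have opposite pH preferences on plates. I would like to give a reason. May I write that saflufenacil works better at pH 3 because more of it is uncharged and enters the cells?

Offer that only as a possibility, since the same pattern could come from changes in solubility, stability or export from the cell. The effect itself justifies your design, and you can state it outright. I would write: "Saflufenacil inhibits this yeast more at pH 3 than at pH 6, conceivably through greater entry of the uncharged acid. Carfentrazone shows an unexplained opposite response. We therefore select pH separately for each herbicide." Keep your two conditions, confirm first that each suppresses wild type, and score the double mutants only on plates where it does.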